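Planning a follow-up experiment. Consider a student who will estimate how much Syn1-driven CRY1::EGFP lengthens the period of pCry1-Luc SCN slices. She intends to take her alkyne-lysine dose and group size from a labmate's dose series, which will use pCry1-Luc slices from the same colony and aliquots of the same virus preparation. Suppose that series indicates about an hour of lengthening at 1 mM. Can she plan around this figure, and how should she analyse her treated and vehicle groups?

She can plan around it. Borrowed effect sizes become unreliable when CRY1 induction moves between reporter lines, since a dose that leaves PER2::Luc slices unchanged can lengthen pCry1-Luc slices by about an hour. Here the estimate and the follow-up share a reporter, a colony and a virus preparation. Whatever separates those two lines does not separate these experiments, and ordinary planning applies.

First, choose the effect to detect. As with any preliminary estimate, it is sensible to aim a little low, for example at 0.75 hours.

Second, take the standard deviation, s, of the per-slice period changes from the dose series. For 80% power at a two-sided significance level of 5%, the number of slices per group is approximately

n = 16 × s² / d²,

where d is the target effect in the same units as s. Round up, add one or two when n is small, and allow for routine culture losses. Using one slice per animal keeps the observations independent.

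Third, transduce the slices and record several baseline cycles. Assign them at random to 1 mM alkyne-lysine or vehicle, placing both treatments in every recording run and handling them identically.

Fourth, record several further cycles and fit periods with the same algorithm and window length throughout. Apply exclusion rules chosen in advance, without knowledge of the treatment.

Fifth, subtract each slice's baseline period from its period during treatment. The estimate is

effect = mean change in treated slices − mean change in vehicle slices.

A Welch t procedure on the two sets of changes supplies the test and its 95% confidence interval.

Finally, report the result as the effect of CRY1 induction in pCry1-Luc SCN slices at that dose. No correction factor or second reporter line is needed, and the student should proceed at 1 mM with the calculated group size.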